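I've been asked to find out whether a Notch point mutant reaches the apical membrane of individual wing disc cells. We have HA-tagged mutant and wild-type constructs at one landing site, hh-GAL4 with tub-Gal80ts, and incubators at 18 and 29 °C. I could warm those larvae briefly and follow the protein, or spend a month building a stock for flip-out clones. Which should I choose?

Unequal expression from different insertions would be the standard objection, but these constructs share a site.

What draws me towards clones is an assumption that a driver covering a whole territory must light it all together, and slowly. Yet the time needed for strong expression says little about the first responders. Cells released from a repressor probably get free at different moments, so an early sample can hold a few clear positives among dark neighbours.

Here the territory is the posterior compartment and the repressor is Gal80ts. If I assume that nothing shows for six to eight hours, I'll overestimate the delay at least threefold, and spend a month building isolation that I could have had in an afternoon. Clones expressing continuously would also contain protein of every age.

So I'll take the brief warming. Two hours at 29 °C is enough to detect tagged Notch in single, well-separated cells, while it still sits in endoplasmic reticulum puncta around the nucleus. I'll raise both genotypes at 18 °C, pulse them together, fix some at once and return the rest to 18 °C. Using stacks through the full cell height, I'll look for wild-type protein with Calnexin at the start, with Golgin84 after one hour, and across the apical membrane after two. A four-hour sample will show whether the mutant is still held inside.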